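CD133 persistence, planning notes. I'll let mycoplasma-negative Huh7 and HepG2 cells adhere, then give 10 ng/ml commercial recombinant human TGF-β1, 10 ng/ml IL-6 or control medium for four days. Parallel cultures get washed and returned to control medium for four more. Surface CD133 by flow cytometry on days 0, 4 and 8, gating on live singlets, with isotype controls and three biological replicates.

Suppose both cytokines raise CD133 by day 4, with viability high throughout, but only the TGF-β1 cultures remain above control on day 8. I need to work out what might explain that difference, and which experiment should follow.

Both cytokines induce CD133, so the difference lies in maintenance. The fall after IL-6 withdrawal shows that four days is enough for surface CD133 to return to baseline.

Could impurities or stress explain the TGF-β1 effect? That is unlikely. At 10 ng/ml, a routine dose of purified cytokine, contaminants would be at trace levels, and viability stays high. Ordinary receptor signalling is the sensible reading.

TGF-β1 could leave a state that survives cell division, for instance through altered DNA methylation at PROM1, which encodes CD133. Alternatively, signalling could continue after washing, through autocrine or matrix-bound TGF-β. These predict different responses to blocking the receptor after induction.

The working explanation is that IL-6 acts transiently while TGF-β1 establishes a more durable cell state. Next, repeat the washout with the receptor inhibitor SB431542 or vehicle from day 4, confirm loss of phospho-SMAD2, and follow CD133 and cell number to days 8 and 12. A fall would indicate continued signalling, while persistence through divisions would indicate cellular memory and justify bisulfite sequencing of PROM1.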